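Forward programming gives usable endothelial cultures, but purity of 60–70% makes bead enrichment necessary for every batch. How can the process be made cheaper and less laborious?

I would aim to get above 90% purity during differentiation and drop the beads. Assuming you use inducible ETV2 directly in iPSCs, the cheapest fix to try is the induction base medium, followed by a short mesoderm step.

First, stain for ETV2 after 24 hours of induction. Uniform staining points to cell state or culture conditions, whereas a negative third points to the transgene.

1. If expression is uniform, induce near-confluent cells for three days in plain DMEM/F12. Insulin lowers ETV2 conversion, and both mTeSR and LaSR basal contain it. Alternatively, prime with about 6 µM CHIR99021 for two days, since mesoderm responds more consistently to ETV2. Replate and induce for two to four days with 50 ng/mL VEGF-A and 10 µM SB431542, comparing 15,000, 30,000 and 50,000 cells per cm². If your factor is SOX17, try replating at about 18,000 per cm² on day two of induction, which can raise conversion substantially.

2. If expression is patchy, fix the starting population. Reselect with the construct's antibiotic, or screen six to twelve clones and bank the best at low passage. With mRNA, optimize delivery using a GFP control.

3. If purity starts high and then falls, contaminants are outgrowing the endothelium. Replate at around day four into serum-free endothelial medium with VEGF, and keep the SB431542 to limit mesenchymal drift. Washing off unattached cells after 30 to 60 minutes is also worth trying, but check what you lose.

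One 24-well plate will compare your current medium, plain DMEM/F12 and priming at those three densities and near confluence, in duplicate. Measure CD31 and CD144 by flow at the end of induction and after one passage, and choose on cost per double-positive cell. Confirm the winner over three batches, including residual TRA-1-60 and your usual functional assay.

If you still need beads, sort one large batch and freeze it in assay-sized vials, which may save more labor than any other change. A single CD144 or CD31 selection is usually enough, and you can test half the usual bead volume on an aliquot. Sort before expanding, so that you pay to label as few cells as possible.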